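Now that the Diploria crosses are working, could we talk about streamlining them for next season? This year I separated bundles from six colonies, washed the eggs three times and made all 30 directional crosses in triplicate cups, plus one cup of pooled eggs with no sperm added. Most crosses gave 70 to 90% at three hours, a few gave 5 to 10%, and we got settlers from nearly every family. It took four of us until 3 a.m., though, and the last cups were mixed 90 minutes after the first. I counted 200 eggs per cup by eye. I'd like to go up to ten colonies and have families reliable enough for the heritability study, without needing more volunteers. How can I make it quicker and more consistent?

The biggest saving is to stop making every cross, since ten colonies would need 270 cups. Arrange the colonies in a random circle and give each one's eggs sperm from the next three, separately. That makes 30 connected families, or 60 cups in duplicate. Heritability precision depends mostly on parent number, so even ten will give wide intervals, and it's worth repeating some parents across seasons. Add reciprocals if maternal effects are a particular interest, and bring layouts for fewer spawners.

Next, fertilise everything together. Label and fill cups beforehand, and separate bundles in one submerged 100 µm sieve per colony, moving it through its own three baths. Have two people wash eggs, one adjust sperm using turbidity calibrated against counts, and one dispense eggs by volume. Keep sperm concentrated until needed, then dose all cups to about a million per mL in random order within 15 minutes, ideally within an hour of bundle breakup.

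Replace the pooled control with one no-sperm cup and one self-sperm cup per colony. Pooled eggs can be fertilised by each other's leftover sperm, and you can't tell whose were responsible. Recheck these cups next morning, since selfing can start hours late in some corals and might in yours. Even blank controls can't exclude it, so save parental tissue and some larvae in ethanol to verify parentage. Genotype any family with only 5 to 10% fertilisation before using it, or leave it out, because it could be largely selfed and bias your heritability.

Rather than counting live, photograph about 100 eggs per cup in a shallow dish at three hours, with the label in frame, and score them the next day. That gives roughly ±8 percentage points per cup, plenty for spotting failures. Fixed subsamples also work if you first check that the embryos stay intact.

Before finalising the design, plot this year's results against mixing time. If the 5 to 10% crosses were mixed last, gamete ageing is likeliest. If they share a parent, suspect its gametes, and if a pair failed both ways, suspect incompatibility or clonemates and avoid that pairing. Finally, keep the duplicates separate through settlement at equal densities and spread each family across tanks, or rearing differences will inflate your heritability.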